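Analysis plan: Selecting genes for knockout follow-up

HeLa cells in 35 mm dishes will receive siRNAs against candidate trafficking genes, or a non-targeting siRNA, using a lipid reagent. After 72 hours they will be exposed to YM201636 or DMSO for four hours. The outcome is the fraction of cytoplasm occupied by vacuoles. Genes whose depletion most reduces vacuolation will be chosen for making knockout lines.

Eligibility. Only dishes washed at least three times before dosing will enter the ranking. Each wash will use about 2 mL of warm, drug-free complete medium, with identical handling for controls and no drying. Drug will be prepared in fresh, reagent-free medium.

Rationale. Lipid reagent surviving a single aspiration can bring YM201636 out of solution, and the 72-hour interval cannot be assumed to protect against this. An underdosed dish would rank as a hit. Normalising to non-targeting siRNA is insufficient, since residue may differ among dishes.

Delivery checks. Following drug addition and again before acquisition, dishes will be compared with transfected DMSO controls for crystals. Mock-transfected and untransfected cells will also receive one shared batch of drug medium. Precipitate or a weaker mock response will trigger a repeat with additional washes at the same concentration. The mere presence of vacuoles will not count as passing, as even 100 nM causes mild vacuolation over four hours. These checks matter because the wash count rests on bench experience alone.

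Ranking. Candidates from passing runs will be ordered by DMSO-subtracted vacuole fraction relative to the non-targeting control.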